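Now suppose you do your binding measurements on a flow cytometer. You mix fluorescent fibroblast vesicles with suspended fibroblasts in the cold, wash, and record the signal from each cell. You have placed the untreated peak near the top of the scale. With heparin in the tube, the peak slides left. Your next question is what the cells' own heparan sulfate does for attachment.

Which way will the peak move when we remove those chains? It may well go right. Heparin is more heavily sulfated and binds more things, so it can block vesicles even where native heparan sulfate keeps them away. For fibroblasts, be ready for a doubling or tripling. At your current voltage, those cells could pile up against the upper limit.

So choose the voltage using digested cells, and keep everything from a tenth to five times control within the linear range.

Use 1.2 milliunits/mL of heparinase I plus 0.6 of heparinase III, for an hour at 37°C, and stain to prove removal. Test the vesicle surface separately, with half doses overnight at room temperature, followed by repurification and count matching. Pair everything with a mock, then bind for an hour at 4°C.

Take background-corrected fluorescence, calculate ln(treated/mock) for each independent experiment, average, and exponentiate. A value reliably above one supports a barrier. Laboratories disagree on the direction, and suspending cells can alter their matrix, so check your own preparation.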